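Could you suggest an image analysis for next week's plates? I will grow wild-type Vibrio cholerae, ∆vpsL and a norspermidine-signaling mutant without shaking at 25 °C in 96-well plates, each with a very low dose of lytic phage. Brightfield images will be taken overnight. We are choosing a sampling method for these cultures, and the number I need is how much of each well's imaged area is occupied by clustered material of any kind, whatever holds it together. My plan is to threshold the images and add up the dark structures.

A hasty analysis that borrowed a biofilm pipeline's size filter could understate your answer by deleting the very clumps you want to measure.

Such filters have a purpose. With at least one lytic phage, V. cholerae lacking the matrix polysaccharide VPS forms aggregates that wild type does not, and so do norspermidine-signaling mutants. Someone measuring VPS-dependent biofilm has to check whether a phage-treated VPS-null strain gets a score, and exclude its aggregates if it does.

You asked for clustered material regardless of what binds it. An aggregate in your ∆vpsL well is therefore a valid part of the total, and your plan is right.

1. Image all wells with the same illumination and focus settings.
2. Normalize local contrast and apply one threshold throughout.
3. Overlay a few masks on the images to confirm that every visible kind of cluster is captured.
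4. Divide the masked area by the imaged area for each well and time point.

Keep objects of every size, and report the result as total cluster coverage.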